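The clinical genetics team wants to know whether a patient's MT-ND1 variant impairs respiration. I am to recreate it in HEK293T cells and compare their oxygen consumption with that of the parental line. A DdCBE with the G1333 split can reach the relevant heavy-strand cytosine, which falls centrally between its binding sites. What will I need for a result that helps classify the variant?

I need high editing without other mutations impairing respiration. In mouse 3T3 cells, G1333-C works better opposite the cytosine, conceivably through helix geometry, and strong expression scatters mitochondrial edits. Human cells need their own comparison. I will test G1333-C on the light-strand TALE against the reverse, then compare the winner with a T2A-linked version carrying a 3′K19 hammerhead ribozyme. I expect two- to threefold less target editing, usually recoverable by four weeks or more of stable expression. After resequencing whole mitochondrial genomes, I will assay well-edited cultures whose mean and worst off-target site resemble parental cells.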